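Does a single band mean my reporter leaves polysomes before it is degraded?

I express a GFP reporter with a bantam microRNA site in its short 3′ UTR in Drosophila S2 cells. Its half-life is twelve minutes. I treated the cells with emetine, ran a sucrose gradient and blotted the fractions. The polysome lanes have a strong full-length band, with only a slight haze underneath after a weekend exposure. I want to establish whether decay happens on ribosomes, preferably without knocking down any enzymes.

Freezing ribosomes in cells that are still transcribing is the standard approach, but it can easily miss decay on polysomes. Fresh full-length mRNA keeps arriving and dominates the blot, so your single band does not settle the question.

Stop transcription for about one half-life before adding emetine. Existing transcripts then move into decay without being replaced, and fragments become a larger share of the signal. The full-length fraction left after time t is roughly 2^(−t/half-life), so twelve minutes costs you half, whereas 48 minutes would cost about 94%.

1. Add actinomycin D to 5 µg/mL, 22 minutes before harvest. You need no earlier treatment to slow elongation.
2. Twelve minutes later, add emetine to 100 µg/mL, leaving the actinomycin D in. This arrests ribosomes irreversibly and prevents runoff.
3. After ten more minutes, harvest and lyse in hypotonic buffer with 0.2% Triton X-100.
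4. Fractionate the cleared extract on a 15–40% sucrose gradient.
5. Probe separately for the 5′ and 3′ parts of the GFP coding region. Decay running 5′ to 3′ behind ribosomes gives shorter polysomal species seen only with the 3′ probe.

Run a shorter interval, say six minutes, and emetine alone alongside. Keep whichever gives the best ratio of fragments to full-length RNA with adequate signal. This matters because support for the enrichment is qualitative and comes chiefly from one reporter. Your short UTR should help you resolve the fragments.

Check that actinomycin D leaves the polysome absorbance trace unchanged. In another sample, replace emetine with harringtonine at 2 µg/mL for five minutes, which should shift actively translated mRNA into lighter fractions. A reporter with a mutated bantam site should give far fewer fragments.

Since you have enriched the fragments deliberately, do not use their abundance to estimate steady-state levels or decay rates.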